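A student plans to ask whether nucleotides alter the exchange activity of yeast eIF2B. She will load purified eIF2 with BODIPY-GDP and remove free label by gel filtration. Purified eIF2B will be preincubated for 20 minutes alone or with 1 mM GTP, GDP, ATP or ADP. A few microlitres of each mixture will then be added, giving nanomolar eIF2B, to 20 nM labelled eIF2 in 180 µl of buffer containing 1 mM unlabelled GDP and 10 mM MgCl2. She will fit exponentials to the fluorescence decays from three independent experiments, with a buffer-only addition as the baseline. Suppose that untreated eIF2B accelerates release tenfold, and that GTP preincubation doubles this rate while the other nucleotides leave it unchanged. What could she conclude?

The fluorescence falls when BODIPY-GDP leaves eIF2, and the excess unlabelled GDP prevents it from rebinding. The fitted rate therefore reports anything that speeds release, so it is worth asking whether carried-over GTP could do this without affecting eIF2B at all.

Taking the addition as roughly 3–5 µl, she would introduce about 15–30 µM GTP into a solution already containing 1 mM GDP. Free nucleotide enters the site on eIF2 only after the label has left, and the chase is already saturating, so another 2–3% makes essentially no difference. Nor can that GTP loosen binding by chelating magnesium, since it could take up only about 0.3% of the 10 mM present. The size of the effect matters too. If spontaneous release has a rate of 1 and eIF2B raises it to 10, reaching 20 through eIF2 alone would require spontaneous release to rise about elevenfold. That is implausible here. If GTP did nothing to eIF2B, its curve should overlie the untreated one, as the other nucleotide curves do.

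A second possibility is that GTP preserves eIF2B activity during the 20-minute wait. Untreated enzyme would have to lose about half its activity, with none of the other nucleotides protecting it. That is not the likeliest reading for a normally stable preparation, and it would still be a GTP-specific effect on eIF2B. Comparison with freshly diluted enzyme would distinguish the two.

She could conclude that GTP preincubation selectively increases the exchange activity of her eIF2B preparation, about twofold under these conditions (19 versus 9 after subtracting baseline), whereas GDP, ATP and ADP have no detectable effect. This is consistent with GTP binding to and regulating eIF2B, although the experiment does not identify the site, affinity or mechanism.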